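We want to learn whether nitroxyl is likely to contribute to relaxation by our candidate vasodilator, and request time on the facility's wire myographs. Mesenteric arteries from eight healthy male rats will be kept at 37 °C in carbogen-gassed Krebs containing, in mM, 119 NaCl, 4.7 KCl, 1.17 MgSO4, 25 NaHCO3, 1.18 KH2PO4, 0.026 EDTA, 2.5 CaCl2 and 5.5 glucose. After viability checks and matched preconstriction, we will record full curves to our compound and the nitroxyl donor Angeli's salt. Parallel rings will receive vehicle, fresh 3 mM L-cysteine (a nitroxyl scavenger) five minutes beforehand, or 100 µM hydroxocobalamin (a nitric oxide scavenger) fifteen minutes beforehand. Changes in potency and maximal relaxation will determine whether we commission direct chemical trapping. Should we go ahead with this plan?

A myograph reports tension, so the evidence for nitroxyl will be a relaxation curve that cysteine shifts in the same way as it shifts the curve for Angeli's salt. Will that reference really deliver nitroxyl in oxygenated Krebs? Trace copper can oxidise nitroxyl to nitric oxide, blurring the distinction. This buffer, though, contains 26 µM EDTA. Calcium is about a hundred times more abundant than the chelator, but EDTA binds copper roughly a hundred million times more tightly, so trace copper should stay sequestered.

Will the cysteine survive the gassing? Its oxidation is largely metal-catalysed, so the same EDTA protects it. Added fresh at 3 mM only five minutes beforehand, it should remain in large excess over the nitroxyl released by micromolar donor concentrations.

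Angeli's salt also releases nitrite, so could that be doing the relaxing? In oxygenated buffer near pH 7.4, nitrite is a weak dilator, needing much higher concentrations than Angeli's salt does. Any contribution should be confined to the top of the curve, and the hydroxocobalamin rings will help reveal a nitric oxide component.

That leaves me asking whether the scavengers are selective enough. Cysteine could react directly with the candidate or alter vessel responsiveness, and hydroxocobalamin does not discriminate perfectly. However, matched preconstriction and parallel vehicle rings control for starting tone and time, while Angeli's salt shows how a real nitroxyl donor behaves under both treatments in these arteries. Cysteine generally spares or enhances responses to nitric oxide, so inhibition is informative. Direct reaction with the compound would remain possible, which would matter if this were offered as proof. Here it only decides whether to commission chemical trapping, the very step that would resolve that ambiguity. Eight rats, with comparisons made within each animal, should reveal a shift large enough to pursue.

I would go ahead with the plan as written. I am fairly confident that it will tell you whether direct trapping is worth paying for.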